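An iron assay is meant to tell chemists how much magnetic nanoparticle they have, so that they can calculate heating power per gram. But warm citric acid, used as a stabilizer, can etch particles into dissolved iron and tiny fragments that barely heat. The assay counts these too, and good particles look feeble.

Any measurement that pools its target with a bystander overstates the target, especially when little of the target remains. Consider a problem from cell biology.

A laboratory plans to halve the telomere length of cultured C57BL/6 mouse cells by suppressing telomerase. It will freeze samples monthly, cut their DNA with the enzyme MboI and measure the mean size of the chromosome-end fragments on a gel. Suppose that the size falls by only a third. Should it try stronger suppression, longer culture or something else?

Here again a percentage rests on a pooled total, whose unchanging part would dilute any change. Telomeric repeats are the working particles, and the neighboring DNA left on each fragment is the idle iron. The cells might already have reached the goal.

With another enzyme, HinfI, that neighboring DNA amounts to roughly 10 kilobases in these mice, enough to disguise very short telomeres as human-sized ones. MboI cuts elsewhere and needs its own estimate. Before changing the treatment, the laboratory should load equal amounts of digested DNA from across the time course on one gel, and plot mean fragment size against total telomeric probe signal. A straight line, extended to zero signal, estimates the length of a fragment with no repeats. That length should be subtracted from every sample and the percentage recalculated.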